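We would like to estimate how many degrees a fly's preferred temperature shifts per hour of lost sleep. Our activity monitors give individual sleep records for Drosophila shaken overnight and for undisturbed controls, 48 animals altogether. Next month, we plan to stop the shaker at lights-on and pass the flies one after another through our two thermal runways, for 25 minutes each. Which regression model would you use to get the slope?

The usual approach is to run long trials and regress preference on sleep loss, but the resulting queue would distort your slope. Each runway would be busy for over ten hours. The warm shift from deprivation, roughly 1–2°C, can vanish after two hours of recovery sleep, so most flies could recover before testing. Late flies would also read warmer simply because of the hour.

Shorten the measurement first. One fly alone settles in about three minutes, and a single temperature reading at its position then serves as well as a lengthy trial. With two minutes for handling, each runway takes 120 ÷ 5 = 24 flies in two hours, which covers all 48.

Fix that window, interleave controls, and stagger the shaking so that every deprived fly has the same brief interval before testing. Then fit preference = intercept + slope × hours lost, including runway as a factor.

Support for the timing is still slim, so compare 3, 10 and 20 minutes beforehand, with about a dozen flies each, and check that tired flies settle as promptly.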